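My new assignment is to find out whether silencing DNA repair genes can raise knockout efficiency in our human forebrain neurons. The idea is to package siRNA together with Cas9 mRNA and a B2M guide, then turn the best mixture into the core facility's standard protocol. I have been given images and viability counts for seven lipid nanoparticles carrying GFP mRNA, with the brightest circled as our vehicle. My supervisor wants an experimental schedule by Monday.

First I must choose the vehicle by measuring editing with the real cargo. The circled particle is good at delivering one short transcript. Editing takes a much longer transcript and a small guide in the same cell, and a severalfold brighter particle can turn out to be half as effective. The evidence for reversals is narrow and their cause unsettled, so I can't predict our order or fix it with a saturation correction.

I'll use the existing data only to confirm delivery and flag toxicity. Dim candidates stay in, and I'll buy small amounts covering varied compositions, including MC3 with a cationic cholesterol derivative.

Each gets Cas9 mRNA and the same chemically modified B2M guide at a 1:1 mass ratio. I'll apply 125 ng total RNA to 20,000 cells in 100 µL, plus a lower dose in case the first saturates. Every condition needs at least three wells.

Sequencing goes on the calendar at two weeks. Neurons can keep accumulating indels that long, so harvesting after a few days could undercount them.

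For each pair of formulations, I'll divide one mean indel fraction by the other at matched dose and time, and read that beside viability. The leader has to repeat with a fresh particle preparation and differentiation before we stock up. If the gap is no larger than batch variation, I'll choose on toxicity and cost.

Adding siRNA changes the cargo again, so that stage needs its own editing test. Each repair-targeting mixture will face two controls at equal total RNA: one with nontargeting siRNA, and one with only Cas9 mRNA and guide. The siRNA takes up part of the RNA allowance, and a mixture can beat the first control yet lose to the second. It only belongs in the facility protocol if it beats both.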